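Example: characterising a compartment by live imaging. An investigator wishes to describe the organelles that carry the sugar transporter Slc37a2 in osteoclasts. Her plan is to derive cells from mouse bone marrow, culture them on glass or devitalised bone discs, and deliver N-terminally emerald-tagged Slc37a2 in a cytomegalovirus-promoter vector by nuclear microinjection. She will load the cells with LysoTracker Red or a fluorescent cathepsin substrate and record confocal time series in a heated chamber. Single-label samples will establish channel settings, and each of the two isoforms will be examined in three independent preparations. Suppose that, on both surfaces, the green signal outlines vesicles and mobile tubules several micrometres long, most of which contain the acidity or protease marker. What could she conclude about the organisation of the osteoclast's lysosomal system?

If her description proved wrong despite clean controls, the likeliest culprit would be expression itself. A strong promoter can crowd membranes with tagged protein and alter their shape, and both isoforms, both surfaces and every preparation would share that effect.

To overturn the picture, though, the construct would have to create the tubules outright. Motile tubular lysosomes are well established in macrophages, the osteoclast's close relatives, while crowding and tag association more typically produce swollen, clustered or stacked membranes. Mobile tubules that remain acidic or proteolytic are more plausibly native structures, although expression could change their length or number. She can check cheaply by examining uninjected, dye-loaded neighbours and her dye-only samples.

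You might also suspect that the green tubules are endoplasmic reticulum or carriers of newly made protein. That could explain the unlabelled minority, but neither should be strongly marked by these probes, and the single-label samples address bleed-through.

She could reasonably conclude that tagged Slc37a2 occupies a dynamic system of acidic, protease-containing vesicles and tubules, present on both glass and bone. This probably reflects normal osteoclast organisation, which similar tubules in uninjected cells would confirm. The images would not establish the endogenous transporter's exact distribution or secretion at the ruffled border.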